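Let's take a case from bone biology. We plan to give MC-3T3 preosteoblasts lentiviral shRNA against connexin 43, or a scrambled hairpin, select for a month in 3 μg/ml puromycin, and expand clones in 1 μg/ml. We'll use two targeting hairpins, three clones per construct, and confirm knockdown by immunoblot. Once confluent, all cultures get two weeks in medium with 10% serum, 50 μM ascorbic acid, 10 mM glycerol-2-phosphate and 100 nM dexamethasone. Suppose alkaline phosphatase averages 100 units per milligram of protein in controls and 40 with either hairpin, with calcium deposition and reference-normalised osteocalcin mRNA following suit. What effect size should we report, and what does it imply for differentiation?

The main alternative to consider is that the knockdown cells are simply fewer or sicker, since either could lower mineral deposition. However, these are stable clones that have survived selection, expanded and reached confluence before induction, long after any acute transduction stress, and the scrambled controls have had the same virus and puromycin exposure. Alkaline phosphatase is expressed per milligram of protein and osteocalcin against a reference transcript, so cell loss alone would not lower them. To dilute activity from 100 to 40, roughly 60% of the harvested protein would have to come from dead or inactive cells, and damage on that scale should be obvious in the monolayer. Toxicity is an unlikely explanation.

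Clonal variation also deserves a thought, because MC-3T3 subclones differ considerably in how well they mineralise. But chance would have to deliver poor differentiators to both targeting groups, with the same average deficit, while sparing the controls. Three clones per construct leave the exact magnitude somewhat uncertain, but agreement between two hairpins argues against both clone picking and a sequence-specific off-target effect.

I would report a 60% reduction in alkaline phosphatase specific activity with each hairpin, equivalent to 0.40 times control or a difference of 60 units per milligram. Calculate the confidence interval from the clone means, and give calcium and osteocalcin their own measured ratios. With knockdown confirmed by immunoblot, the three readouts support the conclusion that connexin 43 is needed for full osteoblastic differentiation and mineralisation of these cells at two weeks in this medium. Describe differentiation as impaired, since substantial activity remains and a single time point does not distinguish a delay from a lasting deficit.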